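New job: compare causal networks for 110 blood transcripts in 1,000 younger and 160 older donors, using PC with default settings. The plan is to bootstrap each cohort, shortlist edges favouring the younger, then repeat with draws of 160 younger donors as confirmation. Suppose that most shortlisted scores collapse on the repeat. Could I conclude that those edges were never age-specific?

This confirmation takes data away and asks whether the finding survives. But detection falls with sample size for real effects too, so a true finding can fail that test just as an artefact can.

A weak edge shared by both ages would collapse at 160. So could a moderate edge confined to younger donors. If I discarded everything that faded, I'd understate the age difference, and usually end up with a worse ranking than I started with. So no, a collapse wouldn't settle it.

I'll keep the younger-only ranking as frequency in bootstraps of 1,000 minus frequency in older bootstraps of 160. Some shared edges will get through, and I'll limit those with a cutoff chosen on simulated cohorts of these sizes. The draws of 160 younger donors, taken without replacement, belong in the older-only search. There I'll subtract their frequencies from the older bootstrap frequencies, which costs the older cohort no power and should match or improve AUROC.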